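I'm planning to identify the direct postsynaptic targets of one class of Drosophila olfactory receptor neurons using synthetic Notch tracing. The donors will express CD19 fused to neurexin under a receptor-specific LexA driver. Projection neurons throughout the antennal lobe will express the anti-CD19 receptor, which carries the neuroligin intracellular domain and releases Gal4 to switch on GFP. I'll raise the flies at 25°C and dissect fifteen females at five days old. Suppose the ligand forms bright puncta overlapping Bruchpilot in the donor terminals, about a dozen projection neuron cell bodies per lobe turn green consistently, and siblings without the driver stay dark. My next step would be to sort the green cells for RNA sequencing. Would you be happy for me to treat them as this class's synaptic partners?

Ligand-independent cleavage is the first concern with synthetic Notch, but the dark siblings argue strongly against it. Gross mistargeting of the ligand is unlikely given its overlap with Bruchpilot. Labelling during axon pathfinding is also a weak explanation, since odorant receptor promoters generally become active late in pupal development, after targeting is largely complete. The green cells therefore probably reflect real encounters with donor ligand.

Whether those encounters are synaptic is less certain. The receptor reports membrane contact, and bright puncta show where most ligand sits without excluding a little elsewhere on the axon. Gal4 amplifies the signal and GFP accumulates over days, so weak contact along the incoming axons or at a glomerular border could be enough. Such contacts would be anatomically reproducible and driver dependent, so neither consistency nor the sibling control excludes them.

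The count makes this worth examining. A typical glomerulus has only a few uniglomerular projection neurons, although some have more. A dozen could be entirely genuine if multiglomerular cells make up the balance, but it could also include neurons serving neighbouring glomeruli. Cell body counts cannot distinguish these cases, and sequencing would discard the anatomy while mixing any bystanders into the partner profile. Dendrites can distinguish them, because a direct partner in the lobe should have branches among the donor terminals.

The cells should therefore be treated as candidates for now. Before sorting, trace the GFP dendrites in confocal stacks from the fifteen brains against the donor label and the Bruchpilot outline of the glomeruli, resolving single cells by sparse labelling where they overlap. If the labelled cells all enter the donor glomerulus, sequencing them as putative partners is reasonable. If some arborise only elsewhere, GFP alone is an unsuitable sorting criterion. Confidence is high that the present evidence falls short, although bystander labelling remains only a risk.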